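"Rest barely protects cells" is what I might wrongly take from similar survival in cultures classed as resting or cycling before stress. But stress sends many cycling cells into rest, and their improved survival flatters the group they started in. More generally, a comparison narrows when one side contains members that behave like the other.

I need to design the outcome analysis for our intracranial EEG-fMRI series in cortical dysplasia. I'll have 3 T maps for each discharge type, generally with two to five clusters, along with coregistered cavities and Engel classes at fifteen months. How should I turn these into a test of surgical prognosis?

If I simply split on removal of the strongest peak, "spared" would be my cycling group. Its hidden converts would be patients who lost a weaker cluster and often do well, perhaps because nearby contacts attenuated the crucial activation. I'd predict too many failures and undervalue the maps. Unlike the cells, these patients need no further imaging to tell them apart.

I'll threshold at z > 3.1 and cluster P < 0.01, keeping maps of at least medium confidence. Only those with no significant cluster resected will predict poor outcome, and I'll test them against those with the peak resected. Partial matches, perhaps 40% of the retained maps, will be listed as indeterminate. Since other groups report mixed results, I'll check in a secondary analysis whether pooling really makes our predictions of failure less reliable.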